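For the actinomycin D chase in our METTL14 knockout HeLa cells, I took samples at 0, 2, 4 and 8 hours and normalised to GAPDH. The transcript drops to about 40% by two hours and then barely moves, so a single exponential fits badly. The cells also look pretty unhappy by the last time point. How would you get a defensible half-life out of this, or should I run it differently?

I'd rerun it with a shorter, denser time course. Your data support an initial 50% loss within two hours, but with no points inside that window, you can't defend a precise half-life. A decay-plus-plateau fit would use three parameters for four points and leave the rate poorly constrained.

The likeliest cause of the plateau is actinomycin D toxicity, since prolonged transcriptional arrest disturbs decay itself. GAPDH may also be falling, which flattens the curve, so check its raw Cts at equal RNA input. Next, consider a stable isoform or pool, which a second, isoform-specific primer pair may reveal. Finally, residual genomic DNA or incomplete inhibition can create a floor. A no-RT control tests the first, and intronic primers on DNase-treated RNA test the second, as pre-mRNA should largely disappear within an hour.

For the repeat, use 5 µg/ml actinomycin D from a fresh, light-protected aliquot on cells at about 70% confluence. Collect at 0, 20, 40, 60, 90, 120, 180 and 240 minutes, with knockout and parental cells side by side in three independent experiments. Stagger the additions so you can harvest together, lysing directly in the well. Normalise to 18S with random priming, or to a spike-in added at lysis to equal cell numbers, and include MYC, which should halve in roughly 30 minutes in the parental cells.

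Fit each replicate separately and compare rate constants between genotypes, reporting half-life as ln(2)/k with a confidence interval. If the plateau persists in healthy cells, fit an exponential plus a constant and report both the decaying pool's half-life and the stable fraction, since METTL14 loss could change either.

If the cells suffer even by four hours, or the plateau matters to your conclusion, switch to 4-thiouridine labelling with qPCR or SLAM-seq. Labelling at about 100 µM followed by a chase with 100-fold excess uridine measures decay without blocking transcription.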